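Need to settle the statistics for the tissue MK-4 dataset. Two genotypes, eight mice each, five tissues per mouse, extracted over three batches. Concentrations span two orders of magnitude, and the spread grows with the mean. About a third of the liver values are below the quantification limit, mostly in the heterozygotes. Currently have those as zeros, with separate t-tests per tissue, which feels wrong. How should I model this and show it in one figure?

Fit one mixed model to log concentration, treating values below the quantification limit as left-censored, since zeros exaggerate the liver difference. Use genotype, tissue, their interaction and batch as fixed effects, with a random intercept for mouse. In R, brms handles the censoring and tissue-specific variances. Check that both genotypes appear in each batch.

Report a genotype ratio with a 95% interval for each tissue. If you need p-values, use censored regression per tissue (survreg) with Holm correction. Should nearly all heterozygote livers be censored, emphasise the ratio's upper bound.

Plot every mouse on a log axis, grouped by tissue and coloured by genotype, with model geometric means and intervals. Show censored values as open symbols on a dotted limit line, and print the ratios above.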